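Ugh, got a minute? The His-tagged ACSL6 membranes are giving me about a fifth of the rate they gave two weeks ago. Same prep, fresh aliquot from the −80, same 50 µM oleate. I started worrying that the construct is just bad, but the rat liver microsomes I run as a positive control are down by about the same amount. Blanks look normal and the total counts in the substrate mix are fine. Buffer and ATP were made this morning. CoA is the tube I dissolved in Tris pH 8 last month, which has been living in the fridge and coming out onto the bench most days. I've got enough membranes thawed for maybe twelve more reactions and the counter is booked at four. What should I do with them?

Make fresh CoA before you use any more membranes. CoA oxidizes to its disulfide at pH 8, and a month of fridge and bench could easily do this. Your construct is very unlikely to be the problem, since the microsomes dropped just as much.

Dissolve powder in water to about 10 mM and keep it on ice with the membranes. Then use your twelve reactions like this, keeping the usual concentrations and incubation time:

1. Run three with fresh CoA, to see whether the rate returns.
2. Run two with old CoA, for a direct comparison.
3. Run two with old CoA pretreated with 10 mM DTT for 20 minutes at room temperature. Rescue points specifically to oxidation.
4. Run two without CoA as blanks.
5. Use the last three for whichever real measurement you need most, with fresh CoA, since you probably won't see counts before four.

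Add microsomes with old and fresh CoA if you can. If you have no powder, use the DTT-treated stock in place of fresh, though recovery may be incomplete.

If there's Ellman's reagent around, you can get an answer in five minutes. Dilute each stock, without DTT, to a nominal 50 µM in the reagent at pH 8. Fully reduced CoA gives an A412 of about 0.7 in a 1 cm cuvette. A260 won't help, because the disulfide absorbs too.

If fresh CoA doesn't restore either preparation, look next at this morning's solutions. Check that the magnesium went in and that the ATP was neutralized, and measure the pH of the complete mix. After that, remake the oleate and its carrier, since normal counts don't prove it's available to the enzyme. You can troubleshoot all of that with microsomes alone.

From now on, freeze CoA in single-use aliquots at pH 4 to 6, and repeat any recent measurements that matter, because the decline was probably gradual.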